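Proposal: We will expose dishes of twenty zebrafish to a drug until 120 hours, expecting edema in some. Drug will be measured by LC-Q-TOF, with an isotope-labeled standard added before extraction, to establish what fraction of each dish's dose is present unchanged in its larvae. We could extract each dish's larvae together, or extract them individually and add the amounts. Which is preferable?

Review: Ion suppression in the richer extract is the familiar objection, and the labeled standard corrects for it. A subtler issue is that dissimilar individuals would be merged, which can conceal a large effect limited to a few. Worm survival tests can miss an early benefit of diet in this way by lumping early deaths with late ones.

For relating metabolic profiles to edema, I would therefore want individually scored larvae. One can give as many filtered features as ten, although results differ among labs and such a project should verify it locally.

Your question, however, concerns the total in each dish's animals. Swollen larvae may well hold more or less drug than their neighbors, and pooling will hide that, but the sum is identical however it is distributed. Twenty extractions would only reconstruct the number that one supplies. Extract each dish's larvae together, and treat dishes as the replicates.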